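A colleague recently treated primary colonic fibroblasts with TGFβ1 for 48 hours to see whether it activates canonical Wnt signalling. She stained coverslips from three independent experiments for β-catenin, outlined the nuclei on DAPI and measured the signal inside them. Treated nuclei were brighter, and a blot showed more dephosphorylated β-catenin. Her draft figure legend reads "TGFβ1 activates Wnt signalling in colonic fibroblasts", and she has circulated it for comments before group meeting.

The legend goes beyond the measurements. Fibroblasts exposed to TGFβ can build up β-catenin everywhere, including the nuclear and dephosphorylated pools, with no gain in canonical transcription. Both of her observations could therefore appear with or without activation. Adding LEF1, TCF7 or collagen I would leave the same ambiguity.

The missing measurement is the cytoplasm. Dividing by it cancels a proportional increase across the cell. APC knockdown, which does activate the pathway, should raise the nuclear:cytoplasmic ratio, whereas TGFβ can brighten nuclei yet lower that ratio a little. She should proceed as follows.

1. Run vehicle and TGFβ1 alongside APC siRNA, non-targeting siRNA and secondary-only coverslips, adding a whole-cell stain.
2. Outline nuclei with DAPI and cells with the new stain, counting everything in the cell outside the nucleus as cytoplasm.
3. Record mean β-catenin in each region, and obtain each region's background from secondary-only cells. Leftover background drags ratios towards one, particularly in faint cells.
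4. Compute **(nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background)** for every cell.
5. Reduce each condition to one summary per experiment, then make a paired comparison with vehicle.
6. Plot the two intensities next to the ratio.

Real activation stabilises cytoplasmic protein too, so she needs the knockdown to show how far her ratio can move. If TGFβ1 alters spreading, she should repeat the calculation using a ring of cytoplasm around the nucleus.

A rise in both nuclear signal and ratio would support her legend. Brighter compartments with an unchanged or lower ratio should be described as "accumulation without nuclear enrichment".

Other labs report mixed results, and this approach rests largely on one line at one time point, with unknown sensitivity to weak, transient or ligand-driven signalling. Before settling the wording, she should check her own cells by AXIN2 qPCR or TOP/FOP reporter, with serum matched across conditions.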